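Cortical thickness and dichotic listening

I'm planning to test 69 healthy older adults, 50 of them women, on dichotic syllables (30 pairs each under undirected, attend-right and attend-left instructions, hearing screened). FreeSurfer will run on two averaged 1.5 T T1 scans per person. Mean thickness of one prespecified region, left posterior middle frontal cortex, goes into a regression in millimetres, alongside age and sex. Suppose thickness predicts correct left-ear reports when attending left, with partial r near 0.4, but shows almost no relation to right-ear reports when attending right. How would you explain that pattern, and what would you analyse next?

I start with what differs between the two instructions. Right-ear syllables have privileged access to left-hemisphere speech areas, so attending right works with the natural bias, while attending left requires overriding it. A region supporting cognitive control should therefore matter more when attending left.

Could people with thicker cortex simply have larger heads? Intracranial volume strongly tracks cortical area and volume, but only weakly tracks thickness, and sex already absorbs some of its variation. To generate a partial correlation of 0.4, it would need residual correlations of roughly 0.6 with both thickness and performance. That is implausible, so I would leave thickness in millimetres without that adjustment.

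I also wonder whether the two scores are equally able to reveal a relationship. Attend-right scores could be compressed near the top, but shrinking 0.4 to almost nothing would take a severe ceiling. That is unlikely for older adults hearing competing syllables and would be obvious in the distribution. Residual hearing asymmetry would not cancel between ears either, but screening limits it, and it would have to track frontal thickness after age adjustment to produce this result.

My reading would be that thicker left posterior middle frontal cortex is associated with better top-down control when attention conflicts with the right-ear advantage. Next I would test the difference between slopes directly, using a mixed model of correct reports with a thickness by instruction by ear interaction, retaining age and sex. I would then ask whether thickness predicts the left-ear gain over the undirected condition and fewer right-ear intrusions when attending left. Both would favour control over simply better left-ear perception or callosal transfer. Finally, adding global mean thickness and examining the right-hemisphere counterpart would show how regional the association is. A single time point cannot distinguish age-related thinning from lifelong differences.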